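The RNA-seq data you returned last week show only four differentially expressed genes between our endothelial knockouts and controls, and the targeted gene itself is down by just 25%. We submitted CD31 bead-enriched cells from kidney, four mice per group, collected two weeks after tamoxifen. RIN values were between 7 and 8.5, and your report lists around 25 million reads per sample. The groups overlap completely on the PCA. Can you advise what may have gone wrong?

The likeliest explanation is that much of the RNA came from cells that weren't knocked out, through either low endothelial purity or incomplete recombination. Your RIN values and read depth are adequate, so deeper sequencing is unlikely to help.

I would check purity first, because kidney CD31 bead preparations often carry tubular fragments and leukocytes. In the existing counts, compare Pecam1, Cdh5 and Emcn with Lrp2, Slc34a1 and Umod for tubules, Ptprc for leukocytes and Pdgfrb for mural cells. If contaminants are abundant and express your target, they could mask a good deletion. If they track the first principal components, adding a purity covariate may recover some signal.

Next is incomplete deletion. Reconfirm the genotypes, then measure loss of the floxed exon by genomic qPCR in sorted endothelium. If recombination is poor, a usual adult regimen is 75 to 100 mg/kg of freshly prepared tamoxifen daily for five days, within your protocol. A flox/null design also helps, as only one allele needs to recombine.

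Third, the deletion may be better than it looks. A transcript lacking the floxed exon can remain stable and still count towards the gene. View that exon and its junctions in IGV for each mouse, which will also expose swapped samples or individual failures. If the exon is essentially absent, the knockout worked, and the gene may have little transcriptional effect at two weeks. Confirm protein loss, then consider a later time point or a challenge.

The marker and exon checks need only the current data, so do those before using more mice. For a repeat, I would sort live CD31-positive, CD45-negative cells, ideally with a Cre reporter, from five or six sex-matched mice per group, with tamoxifen-treated controls processed alongside. Without a sorter, deplete CD45 cells and run two rounds of CD31 selection. Before submitting, look for at least 80% loss by RT-qPCR with a primer inside the floxed exon.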